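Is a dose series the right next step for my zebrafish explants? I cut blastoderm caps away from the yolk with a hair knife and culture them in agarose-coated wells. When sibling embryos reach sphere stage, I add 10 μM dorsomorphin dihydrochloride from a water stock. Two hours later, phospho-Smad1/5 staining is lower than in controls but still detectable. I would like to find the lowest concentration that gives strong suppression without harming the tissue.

Yes, run the dose series. When whole embryos respond poorly to this salt at late blastula, the first thing to ask is whether they were dosed inside their chorions, since that has been reported to weaken its effect. Your caps are dissected tissue sitting directly in the solution. No chorion surrounds them, and partial inhibition is a reasonable reading of your staining.

Divide explants from one clutch among water controls and, for example, 2.5, 5, 10 and 20 μM drug. Use a fresh aliquot, match the added volumes, and pre-equilibrate the agarose with each solution. Keep the starting stage and exposure time constant. Stain all groups together, image with identical settings, and measure nuclear phospho-Smad1/5 after subtracting background. Repeat with independent clutches.

Record tissue integrity and cell death too, then choose the lowest dose that gives the suppression you need in healthy explants. Dorsomorphin also inhibits other kinases, including AMPK, so confirm important findings by another means of blocking BMP, especially if you use the upper end of the range.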